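Ten apparently unbroken chromosomes in an Arabidopsis cell entering meiotic division can persuade an observer that DNA repair has been restored. Yet fragments may emerge in the second division, probably because attachment to sister chromatids had kept the pieces together. Early scoring exaggerates repair.

In fly testes, cones of actin move along sperm bundles to give each cell its own membrane. They can complete the journey and leave sperm unwrapped, which takes electron microscopy to see. In either case, passing the easy inspection leaves a later requirement untested.

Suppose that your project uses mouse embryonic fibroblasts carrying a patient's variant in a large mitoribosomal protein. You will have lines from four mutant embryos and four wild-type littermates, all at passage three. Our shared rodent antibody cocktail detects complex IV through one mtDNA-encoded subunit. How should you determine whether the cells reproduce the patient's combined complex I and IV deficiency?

Reaching for the cocktail would let one building block vouch for a finished assembly. Building blocks can accumulate even when later steps fail. The band is your intact-looking chromosome or travelling cone, and catalysis is the step still unobserved. You might reject a faithful model because complex IV appears spared. Unlike the plant case, there is no later stage known to expose the fault, so you need a different measurement.

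In human mitoribosomal fibroblasts, mtDNA-encoded MT-CO2 can remain normal while COX4 and enzyme activity fall. Whether your mouse marker behaves that way needs checking.

1. Measure complex I and IV activities in all eight lines.
2. Blot nuclear-encoded COX4 on a second membrane, normalising to total protein.
3. Score complex IV as deficient if activity lies below the wild-type reference range.
4. Score it as spared only if activity and several subunits are normal. Never reject the model on one preserved band.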